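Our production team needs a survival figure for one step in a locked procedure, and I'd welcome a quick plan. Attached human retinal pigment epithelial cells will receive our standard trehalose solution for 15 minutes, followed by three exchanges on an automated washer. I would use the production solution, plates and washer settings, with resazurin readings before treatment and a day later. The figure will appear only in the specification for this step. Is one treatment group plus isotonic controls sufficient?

It is sufficient, because your figure describes the very solution and handling you will test.

A second solute is needed when survival is to be turned into a general limit on cell shrinkage. In attached bovine pulmonary artery endothelium, sucrose gives a lower viable yield than NaCl after 15 minutes at the same calculated osmolality. Findings aren't uniform between labs, so people setting such limits should compare the two in their own cells. Your specification makes no claim about shrinkage tolerance. Any loss caused by the trehalose solution or the washer is a real loss from this step and should be counted, whatever its mechanism.

Read replicate wells with resazurin and wash out the dye. Put the treatment wells through the locked step, and give the controls isotonic buffer on the same schedule. After 24 hours in culture, read them again. Divide each well's second reading by its first, then divide by the controls' mean ratio. Enter the average yield and its spread in the specification, together with the solution and washer settings.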